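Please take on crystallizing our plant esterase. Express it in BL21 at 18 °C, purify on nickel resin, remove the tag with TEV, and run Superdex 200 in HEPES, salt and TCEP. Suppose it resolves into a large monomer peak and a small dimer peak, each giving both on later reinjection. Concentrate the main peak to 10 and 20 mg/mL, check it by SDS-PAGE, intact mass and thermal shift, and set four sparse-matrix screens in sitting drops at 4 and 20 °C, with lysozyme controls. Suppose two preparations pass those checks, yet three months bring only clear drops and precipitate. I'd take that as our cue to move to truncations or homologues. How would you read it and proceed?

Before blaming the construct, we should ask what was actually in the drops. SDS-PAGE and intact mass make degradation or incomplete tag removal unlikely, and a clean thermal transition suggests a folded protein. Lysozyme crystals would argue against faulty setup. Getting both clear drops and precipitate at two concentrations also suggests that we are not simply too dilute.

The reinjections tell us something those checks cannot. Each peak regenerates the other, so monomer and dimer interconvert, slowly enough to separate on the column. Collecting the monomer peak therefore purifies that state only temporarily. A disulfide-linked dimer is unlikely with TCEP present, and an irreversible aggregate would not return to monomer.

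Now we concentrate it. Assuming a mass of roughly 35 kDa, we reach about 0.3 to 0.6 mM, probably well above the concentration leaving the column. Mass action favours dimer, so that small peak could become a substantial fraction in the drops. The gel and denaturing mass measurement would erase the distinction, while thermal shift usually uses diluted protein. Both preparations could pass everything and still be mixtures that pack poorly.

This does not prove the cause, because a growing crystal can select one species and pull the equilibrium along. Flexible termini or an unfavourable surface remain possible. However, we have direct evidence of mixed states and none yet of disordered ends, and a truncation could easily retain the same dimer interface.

Have we actually tested both states? We have screened only the monomer pool and whatever it drifted into. Isolated dimer is a different building block and might form a lattice that neither monomer nor a mixture readily nucleates. Slow exchange should let us get it into drops before much reverts. Nor does the small peak limit our supply, because the same mass action that complicates the drops should generate more dimer in a concentrated stock.

I would postpone new constructs and age concentrated protein at 4 °C for a few days, checking daily until the dimer share stops rising. With plates already prepared, we then rerun Superdex 200 and screen the dimer peak separately, straight away and at matching concentrations. Later trays should also use freshly separated material. If that fails as well, truncations or homologues are justified.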